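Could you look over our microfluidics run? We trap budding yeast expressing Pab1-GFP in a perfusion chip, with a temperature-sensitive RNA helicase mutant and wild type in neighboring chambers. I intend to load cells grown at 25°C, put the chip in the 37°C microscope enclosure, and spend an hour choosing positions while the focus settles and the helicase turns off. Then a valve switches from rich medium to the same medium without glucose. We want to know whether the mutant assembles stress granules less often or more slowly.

The main thing to change is that hour in the enclosure. So long at 37°C can inhibit starvation-induced granules in normal cells, leaving you with two flat curves even if the helicase matters. Diffuse GFP before the valve switches is no reassurance, because suppressed cells look like that too.

1. Choose positions with the cells at 25°C. Use a fast stage heater and prewarmed feed for the shift, and verify the temperature at the chamber. Every warm minute spent focusing counts as exposure.
2. Program about 10 minutes at 37°C with glucose, followed by glucose-free medium at 37°C. Staying warm should limit recovery of the helicase.
3. Include chambers that switch to fresh glucose medium, and repeat the whole layout at 25°C.
4. Before using the mutant, run wild type with warm periods of 0, 10, 20, 30 and 60 minutes. The suggested timing comes from one laboratory and needs checking on your chip. Subtract the fed percentage of cells with foci from the starved percentage, and accept only settings that keep this difference close to the 25°C value.
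5. If the response is feeble, make the warm period shorter or cooler. Extending the movie is no remedy, since granules normally appear within about 10 minutes and may be dispersing by 30.
6. Film throughout, but fix the main endpoint at 10 minutes after withdrawal, before a slow mutant can catch up. Score coded movies, covering at least 100 cells per condition from each of three independent cultures.
7. Ask whether warming costs the mutant substantially more of its response than it costs wild type, using a genotype-by-temperature interaction.

Should the mutant look normal, try an hour at a semi-permissive 33°C, or repress the gene through a doxycycline-controlled promoter for about 2.5 hours without heating. Confirm that helicase protein or activity is gone before ruling out a role.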